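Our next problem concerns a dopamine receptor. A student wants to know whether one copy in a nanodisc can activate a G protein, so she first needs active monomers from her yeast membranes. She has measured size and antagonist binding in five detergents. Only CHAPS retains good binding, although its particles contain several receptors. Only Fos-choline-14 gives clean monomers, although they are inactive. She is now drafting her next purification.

The conventional move is to extract in 1% CHAPS with a little Fos-choline-14, then use 0.5% CHAPS while cutting the harsher detergent back. Unfortunately, so much CHAPS tends to restore oligomers. They can bind ligand and look uniform, so she might never realize that her discs held several copies.

She should turn the proportions around. Her extraction should contain 0.25% Fos-choline-14 and just 0.1% CHAPS, and both column buffers should contain 0.1% of each. Thus CHAPS is never the larger component by weight. It cannot form micelles by itself at that level, and it has no need to. It acts as a protective additive while Fos-choline-14 keeps the receptors apart. She should also include 1 µM ligand and a tenth as much cholesteryl hemisuccinate as detergent.

Before making discs, she should check the monomer fractions for binding and measure their particles in negative stain, since these conditions were worked out for MT1 alone. Any tuning should change only CHAPS, aiming for the minimum that sustains activity.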